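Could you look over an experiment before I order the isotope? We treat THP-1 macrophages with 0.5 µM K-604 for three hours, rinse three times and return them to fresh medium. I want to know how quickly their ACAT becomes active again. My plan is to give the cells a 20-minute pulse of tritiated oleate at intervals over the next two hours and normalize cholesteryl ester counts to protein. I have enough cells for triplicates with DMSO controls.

Order labeled oleoyl-CoA and measure the enzyme in lysates. Your treatment will let cholesterol pile up beside ACAT, and rinsing releases a burst of esterification that makes live cells look more than fully recovered. Protein normalization leaves that bias intact.

Harvest both arms before rinsing and at 15, 30, 60, 90 and 120 minutes. Dissolve each well of a six-well plate in 75 µL of 2.5% CHAPS, 1 M KCl, 50 mM Tris and 1 mM EDTA with protease inhibitors.

Next, give every sample the same cholesterol excess. Mix 10 µL with 100 µL of micelles containing 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. After five minutes on ice, add about 10 nmol labeled oleoyl-CoA on albumin and shake for exactly ten minutes at 37°C.

Extract with chloroform:methanol (2:1), isolate cholesteryl ester by TLC, and report blank-corrected activity per milligram relative to time-matched DMSO. Verify linearity with time and protein. Your unrinsed samples should still read low, since K-604 inhibition persists through detergent and dilution.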